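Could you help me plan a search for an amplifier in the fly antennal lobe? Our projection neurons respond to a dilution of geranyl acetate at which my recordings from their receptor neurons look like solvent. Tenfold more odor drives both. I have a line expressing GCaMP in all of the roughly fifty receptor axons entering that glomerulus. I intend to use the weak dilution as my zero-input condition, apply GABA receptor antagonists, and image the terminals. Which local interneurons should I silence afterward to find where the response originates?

Data like yours arise naturally when many receptor neurons each add a spike or so to irregular background firing. An electrode sees one noisy contribution, while a projection neuron receives dozens together. Your weak dilution may therefore supply real input, and you should settle that before choosing interneurons.

1. Replace "zero input" with an upper bound. Use the confidence interval of your solvent-subtracted firing and the neighboring doses to estimate a plausible increase, Δr.
2. Obtain σ, the standard deviation of firing rate across trials. With Poisson firing, it is √(r/T) for baseline rate r and counting window T.
3. Calculate d′ = Δr√N/σ. If Δr were 1.5 Hz and σ were 4 Hz, one neuron would give about 0.4 and fifty about 2.7. Correlations and optical noise lower this figure, but given your clear firing at the next dose, I would expect a small terminal response.
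4. Image without drugs first. This is the decisive experiment, since a few flies will sample hundreds of axons, far more than your electrode average contains. Take ΔF/F from all the glomerulus's labeled terminals together, and average repeats for each fly.
5. Test the signal against solvent, check that it rises with dose, and compare it with the projection neuron curve. Use the same odor delivery throughout. The evidence for better optical detection rests on one odor-receptor pair, so find your own threshold with dilutions above and below.
6. Only then add antagonists, collecting spike dose-response curves under the same treatment. These drugs can change terminal calcium without changing receptor sensitivity. If the curves disagree, examine presynaptic inhibition and terminal calcium regulation first.

If untreated terminals respond, ordinary convergence may explain your observation, and the screen may be unnecessary. If they do not, check labeling, optics and shared noise before concluding that input is absent.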